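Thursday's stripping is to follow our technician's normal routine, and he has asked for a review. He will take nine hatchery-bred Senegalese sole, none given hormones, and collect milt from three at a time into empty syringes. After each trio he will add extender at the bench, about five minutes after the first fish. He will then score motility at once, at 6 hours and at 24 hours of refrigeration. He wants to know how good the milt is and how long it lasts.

Collecting first and diluting at the bench is the usual routine, and it lowers both things he wants to measure. In cultured sole, milt left undiluted for a few minutes has lower motility than milt drawn straight into extender, and fewer samples retain any motile sperm after 6 or 24 hours in the cold. The likely reason is that urine, which is almost impossible to avoid in this fish, sets the sperm off early, although dry handling or traces of seawater could be to blame instead. Either way, even a sample that looks clean should not be left waiting.

The main correction is to have the extender in the syringe before the milt arrives. He should put 200 µl of modified Leibovitz medium into each 1 ml syringe before netting any fish, and prepare a few extra for spare males, since some will yield too little.

He should then anaesthetize a male with 60 mg/l MS-222, massage the testes gently and press along the sperm ducts towards the pore. He draws 50 µl of milt directly into the medium, which gives one part to four, and accepts whatever urine comes with it. The syringe goes over ice straight away.

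To score it, he activates 1 µl of sample with 19 µl of seawater and looks immediately, because the sperm swim only briefly. Roughly a third of the cells moving is normal among samples that show any motility. Those with little or no movement should be rejected for use but still entered in his results.

The rest of each sample stays at 4°C for the later readings. Motility falls within 6 hours even with this handling, so any milt wanted for eggs should be used promptly, with 30 minutes as a starting target.

For Thursday, he should drop the batches of three and strip every male into its own syringe of medium.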